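A hurried reader sees an unchanged ratio of the lipid PIP2 to its precursor, PI, and concludes that knocking down PIP2-making enzymes achieved nothing. Yet the knockdown can also lower PI, for unknown reasons, and the two losses cancel. A reference corrects for sample input only while the treatment leaves it alone.

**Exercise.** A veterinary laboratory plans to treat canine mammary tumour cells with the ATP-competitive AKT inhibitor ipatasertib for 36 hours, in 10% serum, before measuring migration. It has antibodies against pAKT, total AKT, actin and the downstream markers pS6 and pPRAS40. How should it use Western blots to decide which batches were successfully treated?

**Solution.** One candidate reference, total AKT, belongs to the very system being perturbed, as PI does. Such references can move with treatment and distort everything judged against them. If AKT falls, pAKT/total AKT will be inflated and well-treated batches will look underloaded. Sustained ATP-competitive inhibition can lower AKT in human cancer cells, though in these dog cells it remains a suspicion.

Run about three independent pilots, dividing each band by actin and then by the vehicle value. Pass batches with even actin and reduced pS6, confirmed by pPRAS40. Allow lower total AKT without requiring it. Take pAKT's expected direction from the pilots, since it usually rises but sometimes falls, and fix numerical limits before measuring migration.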